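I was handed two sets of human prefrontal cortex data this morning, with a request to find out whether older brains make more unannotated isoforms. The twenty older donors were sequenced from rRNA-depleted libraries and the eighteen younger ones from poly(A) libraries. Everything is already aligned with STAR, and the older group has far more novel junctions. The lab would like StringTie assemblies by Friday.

I can't credit age yet. STAR invents introns by splitting unspliced reads between nearby similar repeats, and I should expect roughly five to eight times the affected share of spliced alignments in depleted libraries. My motif, overhang and recurrence filters won't reliably catch them.

Before StringTie, I'll run EASTR on every sample and the guide annotation, testing each junction's flanks for mutual similarity and genomic copy number. I'll remove flagged alignments, report each group's flagged fraction and recount distinct junctions. Even then, age remains confounded with preparation.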